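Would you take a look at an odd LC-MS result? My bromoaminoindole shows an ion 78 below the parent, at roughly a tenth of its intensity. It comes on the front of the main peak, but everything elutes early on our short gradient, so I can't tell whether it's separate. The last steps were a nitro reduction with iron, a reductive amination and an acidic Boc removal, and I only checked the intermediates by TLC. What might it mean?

It is most likely the des-bromo compound, since replacing bromine with hydrogen takes 78 off the lighter parent isotope peak. Check that the ion lacks the 1:1 bromine doublet. Its position on the front of the peak suggests a real impurity, and fragmentation in the source would more usually lose 79 or 80.

I would suspect the Boc removal first, because electron-rich bromoindoles can debrominate in strong acid. The iron reduction is less likely, as is the reductive amination unless you used hydrogen and palladium. TLC could easily have missed it at any stage.

Overlay the two extracted ion traces, then rerun on a shallow gradient from about 2 to 5% organic, using a high-pH method if retention stays poor. Different retention times confirm an impurity, while identical profiles and a ratio that changes with cone voltage indicate a fragment. Quantify by UV or NMR, since ion intensity may mislead. If you used HCl, also look 44 below the parent for a 3:1 pair, since chlorine can replace bromine on very electron-rich rings.

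Then run any retained Boc intermediate. If it is clean, deprotect at 0 °C, stop as soon as it finishes and neutralise before concentrating, or try TMSOTf with 2,6-lutidine. HBr from acetyl bromide in cold methanol may let lost bromine go back on, but an indole could rebrominate elsewhere, so test a few milligrams and check the NMR. If the impurity is already there, work back through the earlier samples, including the starting indole. Reverse-phase purification should rescue this batch, with the des-bromo compound eluting first.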